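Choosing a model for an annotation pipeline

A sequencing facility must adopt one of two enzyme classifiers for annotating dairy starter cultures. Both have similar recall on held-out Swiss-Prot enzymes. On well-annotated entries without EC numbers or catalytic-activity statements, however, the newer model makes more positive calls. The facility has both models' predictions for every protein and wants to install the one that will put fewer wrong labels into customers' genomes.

A protein can lack both annotations and still be an enzyme, however extensive its entry. Something like a tenth of such proteins may show other evidence of catalysis, although that figure rests on limited annotation evidence and should be checked locally. A model that finds these enzymes is penalized for doing so, and ranking by raw false-positive rate can therefore select the worse classifier.

Collect current names, families, catalytic annotations, Gene Ontology terms and cautions for all negatives. With both models' outputs concealed, screen for pseudoenzymes, inhibitors and noncatalytic subunits. Then grade explicit catalytic evidence as enzyme, name or family evidence as likely enzyme, a known noncatalytic role without catalytic evidence as nonenzyme, and insufficient or conflicting evidence as uncertain. Read samples to refine the rules.

For each model, tabulate group size, mean probability and fraction flagged by grade. Extra calls on supported nonenzymes probably are mistakes, whereas extra calls in the enzyme grades may be correct. Prefer the model with the lower rate on supported nonenzymes. If including uncertain proteins reverses the ranking, treat the choice as unresolved.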